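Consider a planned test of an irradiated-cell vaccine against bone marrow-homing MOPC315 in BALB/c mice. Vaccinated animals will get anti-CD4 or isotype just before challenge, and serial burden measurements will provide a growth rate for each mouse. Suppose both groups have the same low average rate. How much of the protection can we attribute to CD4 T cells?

First compare anti-CD4 with isotype in unvaccinated, challenged mice, concurrently and on the same schedule. A simple additive model shows why.

Let g be the growth rate in vaccinated isotype controls. Losing protective CD4 cells adds P, while any restraint caused by the antibody subtracts A. We need that last term because anti-CD4 appears to slow this tumor in vaccinated BALB/c mice.

Depleted mice then have rate g + P − A, so the groups differ by P − A. Equal rates imply only that P = A. Both could be large, and verifying depletion measures neither.

Unvaccinated mice have no vaccine protection to lose, so P drops out. Slower growth under anti-CD4 there exposes restraint that could mask P. This misses any part of A that depends on vaccination.

If slowing appears, try eliminating A by design. Transfer vaccinated donors' T cells, with or without the CD4 fraction, into separate naive mice and challenge without antibody. Pilot this on a small scale, as it may not succeed here. Until A is excluded, report P as undetermined.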